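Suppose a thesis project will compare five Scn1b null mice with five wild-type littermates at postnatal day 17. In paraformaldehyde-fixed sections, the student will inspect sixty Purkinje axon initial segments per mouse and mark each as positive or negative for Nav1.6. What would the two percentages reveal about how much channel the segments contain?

As a simple model, write a segment's signal above background as S = kN, where N is channel content and k is detection efficiency. The segment scores positive when S exceeds a threshold T. The positive fraction is therefore the share of segments with N > T/k.

It follows that a negative call does not require N = 0. A mutant shortfall might come from low k, through masking or poor antibody binding, or from a lower N that fails to clear the cutoff. Counts from one stain cannot separate these.

The student must therefore try to change k. She should cross paraformaldehyde and glyoxal with two antibodies, starting with glyoxal and the new one, using at least three mice per genotype per fixative and a constant landmark. With glyoxal and a suitable antibody, nearly all segments are positive in both genotypes.

Once almost every segment clears T, however, the fraction stops tracking N. She must also measure S, blind, unsaturated and per animal. Neither quantity measures current, which is reduced in null cells.

If fractions match while mutant S stays lower, she should conclude that signal is reduced, without claiming loss.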